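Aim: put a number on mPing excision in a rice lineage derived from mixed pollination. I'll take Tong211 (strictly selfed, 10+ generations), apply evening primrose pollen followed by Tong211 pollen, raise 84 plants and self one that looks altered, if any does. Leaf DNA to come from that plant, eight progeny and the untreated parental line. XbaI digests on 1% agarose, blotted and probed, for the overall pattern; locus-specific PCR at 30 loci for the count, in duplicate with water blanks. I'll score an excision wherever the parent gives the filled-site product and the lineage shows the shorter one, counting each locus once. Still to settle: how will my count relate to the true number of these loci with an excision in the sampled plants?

The count begins with a filled site from which mPing is cut. The element may reinsert or be lost, which affects the blot, but PCR follows only the chromosome left behind. Rejoining that break usually leaves a clean site or a small footprint, giving a product about 430 bp shorter. Repair could instead copy mPing back from the sister chromatid or homologue, or delete a primer site, leaving the other allele to give an apparently unchanged result. Deletions would need to be frequent and long to matter, and with primers well clear of the element they should be a minority. Restored sites are invisible, but they also carry no lasting excision.

The empty allele must then reach the tube. An early or inherited event occupies much of the leaf, and the shorter template amplifies preferentially, so heterozygotes are readily seen. Late events confined to unsampled tissue are left behind. An allele heterozygous in the selected plant has only about a 1 in 65,000 chance of missing all eight progeny. At scoring, counting each locus once prevents inherited copies from inflating the total, and merging repeated events is harmless because the quantity sought is loci.

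A short product could also arrive without a new excision. Ten selfed generations make a hidden parental empty allele unlikely, while the parental reactions and blanks should expose amplification artefacts and contamination. Stray rice pollen could supply many empty sites at once, and choosing an altered plant would favour such a hybrid. That is unlikely with protected panicles, and a few unlinked cultivar markers would settle it if many loci change together.

The count should therefore equal, or fall slightly below, the true number of these 30 loci carrying an established excision in the sampled plants. It is a good, mildly conservative count of affected loci, although it does not measure every cutting event.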